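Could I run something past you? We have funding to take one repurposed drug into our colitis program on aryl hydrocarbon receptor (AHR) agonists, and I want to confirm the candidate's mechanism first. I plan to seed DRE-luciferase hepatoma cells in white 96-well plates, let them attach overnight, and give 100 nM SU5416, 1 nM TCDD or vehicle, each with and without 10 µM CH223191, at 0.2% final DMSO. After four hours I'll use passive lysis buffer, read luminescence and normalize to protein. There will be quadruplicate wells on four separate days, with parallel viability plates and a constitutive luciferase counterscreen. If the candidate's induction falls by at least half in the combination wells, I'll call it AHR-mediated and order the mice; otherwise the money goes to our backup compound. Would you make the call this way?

The decision rule treats sensitivity to CH223191 as equivalent to dependence on AHR, so both the reporter signal and that equivalence need examining.

SU5416 is a kinase inhibitor and could alter luminescence through toxicity or general effects on expression. At 100 nM for four hours this is unlikely, and the viability plates and constitutive luciferase counterscreen should reveal it, along with direct effects on luciferase. The compound is colored, but little should remain in the lysate to absorb light. Four hours is enough for reporter induction and limits metabolic loss of the agonist, while matched 0.2% DMSO is generally well tolerated.

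The antagonist poses a more serious problem. CH223191 is ligand-selective: it blocks TCDD and related halogenated aromatics well, but can be much less effective against structurally different agonists, which appear to engage the binding pocket differently. SU5416 is a nonhalogenated indolinone and a potent AHR agonist, so there is no assurance that even a hundredfold excess would halve its response, although results on how well CH223191 blocks it differ between labs. The TCDD control cannot settle this, because it tests the ligand against which the antagonist works best. TCDD induction could collapse while SU5416 induction persisted, making the assay look valid and the candidate look independent of AHR. Raising the antagonist concentration would invite solubility and off-target problems without removing the ambiguity.

The rule is therefore lopsided. Clear inhibition would support AHR involvement, but weak inhibition would say little against it, and that is the outcome that would send the only funding to the backup.

The call should be made with one change: base it on genetic removal of AHR, comparing the same reporter line with and without AHR knockout and using TCDD to confirm that the pathway is lost. If SU5416 induction largely disappears in the knockout, order the mice regardless of the CH223191 result. How much CH223191 would inhibit in these particular cells is uncertain, but it is fairly clear that the present rule risks discarding a true AHR agonist.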